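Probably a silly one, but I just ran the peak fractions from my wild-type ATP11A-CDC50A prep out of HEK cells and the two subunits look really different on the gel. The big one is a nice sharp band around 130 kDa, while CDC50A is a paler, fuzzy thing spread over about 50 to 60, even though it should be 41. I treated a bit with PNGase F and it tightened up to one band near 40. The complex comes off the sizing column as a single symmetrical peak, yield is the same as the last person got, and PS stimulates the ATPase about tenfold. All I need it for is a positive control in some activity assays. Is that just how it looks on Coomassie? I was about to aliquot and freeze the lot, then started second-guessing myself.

Yes, that's just how it looks, so go ahead and freeze it. CDC50A carries a mixture of N-linked glycans, which slow it down and spread it out, and your PNGase F result confirms that. It looks paler because it has about a third of ATP11A's protein mass to bind dye, spread over a wider area. With a symmetrical peak, normal yield and tenfold PS stimulation, you have a good positive control.

Snap-freeze single-use aliquots in liquid nitrogen in your usual storage buffer and keep them at −80 °C. Note today's specific activity so you have a reference when you thaw the first one.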